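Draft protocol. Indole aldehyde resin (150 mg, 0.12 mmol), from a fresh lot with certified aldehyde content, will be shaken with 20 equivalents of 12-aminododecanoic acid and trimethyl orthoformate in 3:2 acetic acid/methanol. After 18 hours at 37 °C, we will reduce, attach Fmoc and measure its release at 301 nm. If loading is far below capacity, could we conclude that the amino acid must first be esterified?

Comments. Degraded resin would be most people's first suspect, but a fresh, certified lot makes that unlikely. The weakness in the inference is that it treats a reactive auxiliary as a bystander. Anything added to consume water chemically may consume reactants too, and the final yield cannot tell you which ingredient was responsible. Orthoformate could be using up amine or acetalising the resin, although neither explanation is established. You would blame the free amino acid for the deficit and take on needless ester chemistry.

Unprotected ω-amino acids do load directly in this solvent. Although orthoformate looks the better match for acid, it gives roughly a third of the loading reached with a large excess of 3 Å molecular sieves. Revise the procedure before concluding anything.

1. Dissolve the amino acid completely in 7.5 mL of glacial acetic acid.
2. Leave out the orthoformate, and combine the solution with the resin, 5 mL of anhydrous methanol and 5 g of sieve pellets. Shake for 18 hours at 37 °C.
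3. Pour the suspension off the pellets, reusing the supernatant to rinse out trapped resin.
4. Add 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol and stir for 18 hours at room temperature. Vent hydrogen and any HCN in a hood, and segregate the cyanide waste.
5. Wash with methanol until dust-free, dry to constant weight, and then attach and assay Fmoc.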